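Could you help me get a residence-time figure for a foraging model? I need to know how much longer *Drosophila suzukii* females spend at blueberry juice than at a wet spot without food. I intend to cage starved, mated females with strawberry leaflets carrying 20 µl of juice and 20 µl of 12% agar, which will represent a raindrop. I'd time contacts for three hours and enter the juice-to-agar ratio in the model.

Your ratio depends as much on its denominator as on the juice, and agar is a poor substitute for a raindrop. Under these conditions, females make at least five times as many visits to agar as to water and accumulate more than ten times the contact. What engages them has yet to be pinned down, but it could make your juice look weak.

Set up three pairings with about eight cages apiece: juice and water, juice and agar, and agar and water. Match the volumes and keep the water replenished, since it otherwise lasts only 60–90 minutes. Check beforehand that the agar holds its shape for three hours.

Calculate the contact-time ratio and its uncertainty separately for each pairing. Don't use the agar–water result to correct the others, because agar's share of attention varies with its partner.

Since your model concerns raindrops, enter the ratio measured directly against water, described as a cage estimate. If agar gives a different verdict on the juice, report both and run the model with each.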